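Two fluorescent reporters let virologists estimate how many genomes start replicating in a plant cell. The colours can contribute unequally, for unknown reasons. Assuming equal shares turns the resulting shortage of two-coloured cells into too few founders.

Free energy fitting has a similar weakness. Fix the noise at sampling error alone, and the curve wriggles to follow discrepancies that it should ignore. Each fit bends something adjustable to protect something assumed.

**Worked case**

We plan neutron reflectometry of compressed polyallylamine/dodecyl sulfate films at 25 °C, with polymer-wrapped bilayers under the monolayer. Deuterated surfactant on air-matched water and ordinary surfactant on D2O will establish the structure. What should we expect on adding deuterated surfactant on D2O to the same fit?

This plan assigns one proportion to several preparations, and any real difference must surface elsewhere. Equal bilayer coverage corresponds to equal colour shares, and the monolayer's bound polymer to the wriggling curve. A tolerable fit could therefore misstate polymer binding.

Do not count on confirmation. With polyethylene imine, two contrasts can agree on roughly 40% coverage while this third resolves none. The mechanism is unproven, and polyallylamine may behave differently. To find out, simulate each contrast from zero to beyond the expected coverage. Share the monolayer, including its bound polymer, but give each contrast its own amounts of bilayer and attached polymer, with zero permitted. Retain the separate values only if they fit clearly better.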